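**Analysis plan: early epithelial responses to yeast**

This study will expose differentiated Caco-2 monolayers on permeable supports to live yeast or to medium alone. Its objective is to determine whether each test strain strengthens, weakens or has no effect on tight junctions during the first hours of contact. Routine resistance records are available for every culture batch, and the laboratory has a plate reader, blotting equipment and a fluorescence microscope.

**Primary outcome.** Conclusions will rest on paracellular tracer flux. Transepithelial electrical resistance (TEER) is unsuitable because live yeast generally elevate it for approximately six hours, whether or not junctions are deteriorating. Surface accumulation is the suspected cause, although metabolic effects remain possible. No correction factor has been established.

**Design.** TEER will determine monolayer eligibility before inoculation. Test strains and a harmless reference yeast will each be applied at 0.1 and 10 yeast per cell. A resistance increase that is shared across species and grows with dose will be regarded as probably nonspecific.

**Measurement.** The apical inoculum and control medium will contain 1 mg/mL Lucifer Yellow. Basal fluorescence, F, will be recorded at baseline and hourly for a minimum of seven hours, with excitation at 425 nm and emission at 540 nm. A pilot time course will fix the endpoint.

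**Calculation.** Because intact monolayers admit some dye, results will be expressed as:

Relative flux = 100 × (treated F(t) − F(0)) / (control F(t) − F(0)).

Values reliably above 100 will be classed as leakage, and those reliably below as support for tightening. Early null results will be considered inconclusive because the signal accumulates slowly.

**Confirmation.** Leakage will be attributed to junctions only if a concurrent cell-death assay shows intact cells. Membrane-enriched extracts collected at two, four and six hours will be blotted for ZO-1 and occludin. ZO-1 staining will be examined for gaps, broadening and zigzag borders. Concordant flux and protein findings will override TEER. Where only an early TEER rise is available, junction status will be recorded as undetermined.

**Secreted products.** Sterile-filtered supernatants contain no yeast and will be assessed by TEER, immediately and at about 90 minutes, against pH-matched medium.

**Scope.** These provisions concern static, mucus-free cultures and rest on evidence from few species. Later TEER declines will remain interpretable.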